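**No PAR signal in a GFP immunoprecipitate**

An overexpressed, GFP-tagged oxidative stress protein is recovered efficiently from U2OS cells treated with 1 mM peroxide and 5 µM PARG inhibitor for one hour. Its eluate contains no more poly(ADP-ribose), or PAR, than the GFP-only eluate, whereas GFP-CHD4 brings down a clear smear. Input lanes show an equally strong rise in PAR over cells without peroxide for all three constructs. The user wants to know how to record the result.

**Assessment.** A blank lane can be misleading when the overexpressed protein keeps cells from making PAR. Excess CHD6 has this effect even with PARG inhibited, and such a protein has to be tested against supplied polymer. Here, however, the inputs show that cells carrying the candidate induced as much PAR as the controls. The ligand was available, so the co-immunoprecipitation can be read in the ordinary way.

**Action.** Keep the present protocol. Recovery of the fusion shows that the beads worked, and the CHD4 smear shows that a PAR complex can survive the lysis and washes and be detected. Repeat with independent transfections as you would for any result, and present the inputs beside the eluates, probed for both GFP and PAR. Nothing here calls for a change to biotin-PAR beads.

**Reporting.** State that no association with PAR was detected by co-immunoprecipitation under these conditions. The usual limit applies, since a weak or short-lived interaction may be lost during washing.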